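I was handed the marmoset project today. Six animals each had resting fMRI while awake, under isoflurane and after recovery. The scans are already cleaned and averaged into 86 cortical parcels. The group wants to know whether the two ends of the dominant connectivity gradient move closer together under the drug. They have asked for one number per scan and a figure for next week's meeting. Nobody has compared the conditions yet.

The number will be the maximum minus the minimum of the first diffusion map gradient. My instinct is to accept the customary settings, but those can overlook a contraction. Keeping 10% of each row leaves me eight or nine connections per parcel, and the weaker ones I discard may be the ones that change. Normalized angle, 1 − arccos(c)/π, then turns cosine similarities of 0 and 0.5 into 0.5 and 0.67. Lost contrast is only a plausible explanation, but kernel and density are clearly where my effort belongs.

I am fixing the plan now, before I see any differences.

First, my primary analysis will use cosine at 10% density. Alpha stays at 0.5 because moving it tends to change little.

Second, I will repeat everything with normalized angle at 10%, 50% and 90% density. BrainSpace wants the fraction discarded, so I must enter 0.9, 0.5 and 0.1. I will include denser cosine runs without expecting the benefits to stack.

Third, I will count connected components in every affinity graph. Sparse cosine graphs can break apart, and an eigenvalue near one blows up the range through the λ/(1−λ) scaling. If that happens anywhere, every scan gets a higher density.

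Fourth, I will calculate each animal's difference between states within each setting. The figure will show standardized effects for all variants, so I cannot be tempted by the smallest p-value.

Fifth, I will check that the signs agree and that recovery reverses any narrowing.

Sixth, I will examine the second gradient's range, plus dispersion, the summed squared distance of parcels from their centroid across three gradients. Either could catch something the first gradient misses.

Support for these choices is limited and comes from macaques, so my own checks matter for marmosets. A null under the customary settings alone will not justify writing "no effect".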